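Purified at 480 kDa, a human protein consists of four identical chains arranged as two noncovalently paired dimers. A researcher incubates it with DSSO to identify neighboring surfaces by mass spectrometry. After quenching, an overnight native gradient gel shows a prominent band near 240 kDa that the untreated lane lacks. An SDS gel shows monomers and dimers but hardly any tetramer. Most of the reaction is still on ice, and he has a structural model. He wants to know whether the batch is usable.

A native gel shows what survives electrophoresis, and a DSSO-treated complex can split during the run even though it is assembled in solution.

**1. How should he decide the fate of the batch?**

He should regard the new band as provisional, since discarding on that evidence could waste intact tetramer. The deciding test is size-exclusion chromatography. He should pass treated and untreated protein through the same column at similar concentrations in physiological buffer, using a resin that resolves 240, 480 and 960 kDa. Shape affects elution, so the untreated peak is his reference.

If the treated peak matches, he should collect it for digestion, even if it splits again on another native gel. If larger or smaller species appear, he should retain only well-resolved tetramer fractions, abandoning the batch only when too little is recoverable. Should even untreated protein dissociate on the column, he needs another solution measurement, such as light scattering, at the working concentration.

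Evidence for this gel effect is narrow, so he cannot assume it without checking. Matching elution also does not prove an unchanged conformation.

**2. Does the scarcity of covalent tetramer mean that the reaction failed?**

It does not. The contact between dimers may be small or lack lysines, and more DSSO cannot bridge a surface without suitable residues. Modification might also weaken that contact enough for electrophoresis to break it, though this explanation is untested. He should run reducing and nonreducing SDS gels with untreated controls to tell new links from disulfides, without demanding that monomer disappear.

**3. How should he assign and check the links?**

He should digest monomer and oligomer bands separately. Links from reduced monomer are intrasubunit. Because identifications are often missed, an intersubunit assignment requires extracted ion intensities confirming absence from the monomer. On his model, most linked alpha carbons should lie within about 26 Å. Exceptions suggest flexibility, model error or other conformations, and unlinked surfaces may still touch.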